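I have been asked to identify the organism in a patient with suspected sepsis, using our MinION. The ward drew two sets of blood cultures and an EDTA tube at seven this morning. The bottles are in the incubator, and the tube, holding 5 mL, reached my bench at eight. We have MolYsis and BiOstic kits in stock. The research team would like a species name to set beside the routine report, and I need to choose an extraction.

My sample is the EDTA tube, so nothing in it has been cultured. It holds millions of white cells per millilitre and perhaps only a handful of bacteria.

Host depletion is a poor bargain when the material is broth from a flagged bottle. Growth has already made that DNA mostly microbial, so depletion offers only about 1.6-fold more useful data and may leave impurities that kill pores. No such enrichment has happened here. The ideal gain is 1/(1−h), where h is the host fraction of bases, and with h above 0.99 that ceiling exceeds a hundredfold.

I will therefore deplete as usual with MolYsis, lysing the blood cells, digesting their DNA, and then extracting the surviving microbes. A blank will go through every step. I will check yield and purity, use an amplified library suited to low input, and filter the remaining human reads. With so few organisms to start from, a negative result will not exclude infection, and I will compare any hit with the bottles.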